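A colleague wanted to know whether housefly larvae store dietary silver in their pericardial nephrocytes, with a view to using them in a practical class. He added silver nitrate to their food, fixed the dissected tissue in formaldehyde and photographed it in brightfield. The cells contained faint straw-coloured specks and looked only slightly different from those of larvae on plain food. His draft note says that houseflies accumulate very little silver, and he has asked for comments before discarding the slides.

That conclusion could mistake poor contrast for poor uptake. In fixed Drosophila garland cells, silver inclusions can remain yellowish until ultraviolet light turns them permanently brown, probably by reducing silver compounds to metal. This is a qualitative observation from another species and tissue, so he needs to test it on his material.

He should warm up a mercury lamp, find a spare silver-fed sample in brightfield and photograph it. He should then illuminate it through the DAPI cube, taking further brightfield pictures after cumulative exposures of 5, 10, 20 and 40 seconds. If the specks brown, he should adopt the shortest time beyond which they stop darkening. About 10 seconds works for garland cells with a 100 W lamp.

Every field then needs that dose before photography, with the same objective, attenuation and field diaphragm, and without overlapping exposures. Otherwise, differences in illumination could pass for differences in storage. Larvae from plain food need identical treatment and should show no brown granules. Browning confined to the silver-fed animals would support accumulation, although darkness cannot be assumed proportional to silver content.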